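At a glance, rat feeding records can suggest that small meals satisfy best per gram. But dividing the next pause by meal size ignores leftover food and baseline waiting, and attributes their effects to the meal.

Likewise, a polymer film levelling on a slippery coating seems too runny if the fit disallows sliding. In each case, something omitted from the model is charged to the quantity being measured.

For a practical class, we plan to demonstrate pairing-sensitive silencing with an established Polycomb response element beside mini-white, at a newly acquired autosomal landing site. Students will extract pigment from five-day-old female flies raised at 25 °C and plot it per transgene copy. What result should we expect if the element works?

Dividing by copies presupposes proportionality, just as dividing by grams does. Any surplus from the reporter, like the unmodelled sliding, is assigned elsewhere, here making silencing look weaker. Students could see equal pigment per copy and decide that a working element had failed.

No particular ratio can be promised. At some sites, mini-white alone gives homozygotes many times the heterozygote pigment, an unexplained excess that lets even silenced lines double. Expect only a smaller rise than the empty reporter's.

1. Establish the fragment-free reporter at the same site.
2. Extract 30 to 50 heads from each zygosity of each line, matching age and sex.
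3. Divide the test heterozygote/homozygote ratio by the control's, and read scores clearly above 1 as pairing-sensitive silencing.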